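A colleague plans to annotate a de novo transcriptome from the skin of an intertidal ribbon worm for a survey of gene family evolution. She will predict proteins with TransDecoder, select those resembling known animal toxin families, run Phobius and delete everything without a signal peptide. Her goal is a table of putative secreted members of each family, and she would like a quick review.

The deletion comes too soon. Among ribbon worm proteins selected this way, Phobius calls some with an N-terminal transmembrane helix where a signal peptide is expected, and her filter would discard them. Starts predicted too far upstream are suspected to be responsible. She should hold back candidates with an early helix and no signal peptide, remove the residues before the methionine closest to that helix, and give Phobius the shortened sequences. Those that then show a signal peptide should join her first-round positives in the table as putative secreted proteins, with their revised starts marked.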